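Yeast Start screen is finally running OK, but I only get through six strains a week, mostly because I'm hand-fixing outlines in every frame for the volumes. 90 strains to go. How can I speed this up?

Stop correcting every frame. Fix only each daughter's birth outline, note when it buds, and compare G1 minutes with wild type at matched birth volume. That timing barely depends on growth rate at doubling times of roughly 90 to 120 minutes. Scoring budding volume or volume gain makes slow growth look like early Start and can hide delays.

1. Test the shortcut on strains you've already finished. Compare the fully corrected results with the birth-only version and with uncorrected outlines. If the uncorrected data rank the strains the same way, you can skip editing altogether.
2. Cap the first pass at about 100 daughters per strain, with wild type in every run. Use early births, before crowding spoils the outlines.
3. If many outlines still need work, spend a day trying YeaZ or Cellpose. Your corrected masks are ready-made training data.
4. Flag sudden volume jumps automatically and inspect only those. Record how many cells you reject per strain, so you don't quietly discard odd-shaped mutants.
5. Save budding outlines and full growth curves for cross-checking hits, and confirm them with about 300 daughters in independent movies.

Include cln3 and whi5 deletions once to check that the faster method picks up shifts in both directions. For slow hits, especially beyond two hours per doubling, check that wild type keeps its size-matched timing on a comparably slow carbon source.

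If imaging then becomes the bottleneck, prioritise strains by Coulter size and budding index in log phase, accepting that this can miss subtle timing mutants.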